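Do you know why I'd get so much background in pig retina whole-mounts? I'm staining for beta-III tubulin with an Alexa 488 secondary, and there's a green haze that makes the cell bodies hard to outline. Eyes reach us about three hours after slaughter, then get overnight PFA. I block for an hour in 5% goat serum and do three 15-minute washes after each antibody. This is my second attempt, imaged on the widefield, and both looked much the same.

My best bet is out-of-focus light plus autofluorescence, since pig retina is thick and overnight PFA adds green glow. Image a piece without antibodies and one with secondary only, at your usual exposure.

1. If the unstained piece glows, fix for 1 to 2 hours in 4% PFA, quench with 0.1 M glycine and switch to Alexa 647.
2. If both controls are dark, suspect blur from labelled axons. Use a confocal, or image peripherally, where bundles are thinner.
3. If only the secondary control glows, spin the antibody, dilute it to 1:1,000 and wash five times for an hour each in 0.3% Triton.

Peel off all the vitreous, which traps antibody, and transport the eyes on ice. If outlines remain unclear, try RBPMS, which labels ganglion cell bodies with little axonal signal.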